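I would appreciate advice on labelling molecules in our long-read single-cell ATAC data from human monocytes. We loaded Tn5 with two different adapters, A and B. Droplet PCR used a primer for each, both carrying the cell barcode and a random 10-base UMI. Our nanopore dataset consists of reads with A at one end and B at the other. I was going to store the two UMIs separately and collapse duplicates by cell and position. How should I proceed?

Your reads have adapter A at one end and B at the other, which settles how to treat the UMIs. When droplet PCR amplifies fragments with a single adapter, each strand has complementary ends and can apparently fold back to copy its own tag, making most UMI pairs match. A and B cannot pair that way, so your plan is sound.

Orient every read from A to B, extract the tags, and reverse-complement the far one. Correct the cell barcodes against your barcode list and put conflicting pairs aside as possible chimeras. Save the UMIs in separate fields. They came from different primers, so neither says anything about errors in the other.

Then trim, align and collapse reads sharing a cell barcode and both insertion sites. Do not split those groups merely because their UMIs differ, as later PCR cycles can introduce new ones.

Chance identity between ends should be about 4^(−10), roughly one in a million. You can confirm independence by checking that within-read UMI distances resemble those of pairs shuffled within a cell.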